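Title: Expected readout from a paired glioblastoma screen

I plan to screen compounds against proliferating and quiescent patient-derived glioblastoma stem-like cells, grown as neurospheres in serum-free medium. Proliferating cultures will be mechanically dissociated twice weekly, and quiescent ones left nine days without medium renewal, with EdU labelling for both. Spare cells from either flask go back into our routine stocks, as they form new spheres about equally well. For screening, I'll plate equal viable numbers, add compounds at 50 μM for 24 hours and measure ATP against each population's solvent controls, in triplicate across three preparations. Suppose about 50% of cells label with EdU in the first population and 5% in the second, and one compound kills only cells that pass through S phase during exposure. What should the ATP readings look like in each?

ATP should fall substantially in the proliferating population and stay close to solvent control in the quiescent one. Rough expectations are 50% of control or lower and 90–95%, respectively, assuming the EdU fractions approximate S-phase passage during exposure and death occurs within 24 hours.

The compound can kill only cells that replicate DNA, and about ten times as many do so in the proliferating culture. If the EdU pulse was much shorter than the exposure, more cells will be vulnerable than were labelled. Continued growth in solvent wells will also deepen the relative fall, whereas slow death would make it shallower.

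Nine days in spent medium raises the possibility that the nonlabelling cells are permanently senescent. If most were, those cultures would form far fewer new spheres. They regrow about as well as the proliferating cultures when returned to stock, which supports a reversible arrest, and plating equal viable numbers accounts for cells already lost.

This compound should therefore score as selective for proliferating cells, with the small quiescent decline possibly lost in replicate scatter.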